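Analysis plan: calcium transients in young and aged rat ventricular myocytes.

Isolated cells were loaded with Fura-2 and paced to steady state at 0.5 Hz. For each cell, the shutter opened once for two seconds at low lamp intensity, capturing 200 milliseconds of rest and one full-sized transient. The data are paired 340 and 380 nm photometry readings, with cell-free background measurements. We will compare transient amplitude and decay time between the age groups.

We will use a constant baseline for each cell. That choice can mislead when Fura-2 is illuminated for minutes, because its two signals may fade unequally and shift the resting ratio beneath the response. Such recordings need an exponential fitted to the pre-stimulus ratio and extrapolated. Here, each cell receives only two seconds of weak light and produces a large transient. Fading over that interval is negligible beside the signal, and extrapolating a trend from 200 milliseconds would only add error. No drift correction will be applied.

After subtracting background at each wavelength, we will form the 340/380 ratio and subtract its pre-stimulus mean. Amplitude A will be the height of the peak, reached at time tp. We will fit the falling phase with A·exp[−(t − tp)/τ] and examine the residuals, since a single exponential only approximates calcium removal.

Both A and τ will be compared between ages using a model that groups cells by animal. Long decay times from dim cells will be flagged as potentially dominated by noise.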